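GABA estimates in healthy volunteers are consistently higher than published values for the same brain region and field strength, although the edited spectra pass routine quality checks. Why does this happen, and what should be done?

A consistent offset with good spectra usually reflects a difference in method. Check these in order.

1. Standard editing measures GABA+, roughly half of which is macromolecule signal. Compare it only with other GABA+ values.
2. Quantification conventions differ. Match the paper's units, tissue correction, water concentration, relaxation times, editing efficiency and fitting model.
3. Scaling may be wrong. An almost exact factor of two suggests summed versus averaged subspectra, or mishandled water scaling.
4. The water reference may be too small. Confirm that suppression was off and the correct TE and TR were used.
5. Without macromolecules in the basis, fitted GABA can broaden over the neighbouring 3.2 ppm feature, probably inflating estimates despite clean residuals. Plot the component. If it spreads there, add a 3.0 ppm macromolecule peak and recheck.

If GABA+/creatine matches the literature, concentrate on water scaling and tissue correction. Otherwise, run public Big GABA data through your pipeline to separate processing from acquisition. A stable, explained offset is acceptable for within-study comparisons.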